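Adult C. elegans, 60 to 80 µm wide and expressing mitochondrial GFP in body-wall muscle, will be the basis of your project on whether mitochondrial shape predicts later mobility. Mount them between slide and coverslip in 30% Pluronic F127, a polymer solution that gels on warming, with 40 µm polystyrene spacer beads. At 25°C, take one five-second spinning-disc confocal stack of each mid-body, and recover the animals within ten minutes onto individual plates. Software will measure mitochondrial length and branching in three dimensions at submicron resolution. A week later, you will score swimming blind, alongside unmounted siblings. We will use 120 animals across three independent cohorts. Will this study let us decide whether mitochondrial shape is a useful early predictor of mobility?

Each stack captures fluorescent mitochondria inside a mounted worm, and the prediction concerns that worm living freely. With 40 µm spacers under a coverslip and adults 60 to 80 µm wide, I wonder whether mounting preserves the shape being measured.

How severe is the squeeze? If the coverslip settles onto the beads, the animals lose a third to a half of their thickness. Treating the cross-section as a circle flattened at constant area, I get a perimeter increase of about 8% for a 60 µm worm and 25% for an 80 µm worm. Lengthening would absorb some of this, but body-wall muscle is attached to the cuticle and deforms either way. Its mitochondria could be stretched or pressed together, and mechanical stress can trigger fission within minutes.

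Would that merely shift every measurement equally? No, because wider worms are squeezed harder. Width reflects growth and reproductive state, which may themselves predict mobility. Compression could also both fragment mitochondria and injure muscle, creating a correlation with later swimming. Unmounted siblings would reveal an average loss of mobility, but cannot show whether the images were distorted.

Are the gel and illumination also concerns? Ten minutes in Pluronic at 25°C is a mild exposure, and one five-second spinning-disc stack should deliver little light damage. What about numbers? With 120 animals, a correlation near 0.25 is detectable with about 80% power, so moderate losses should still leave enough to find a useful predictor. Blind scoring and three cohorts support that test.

Should I ease the squeeze, then? It also provides restraint, and a five-second stack at submicron resolution needs a nearly motionless animal. Movement between slices could invent breaks and branches, especially in livelier worms.

Geometry cannot settle which risk is greater, and here I must rely on what has been measured in these animals, though the evidence is limited. Adults crawl in the gel alone and typically still shift tens of microns per stack with 40 µm spacers. With 30 µm spacers, movement falls to roughly one or two microns, and brief sessions generally leave swimming intact. Subtler effects of compression remain possible, and behaviour in the gel is not identical in every laboratory.

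I would not expect the present mount to answer the question. I would run the study with 30 µm beads, retaining prompt recovery and the sibling controls. First, take repeated stacks of a few narrow and wide adults to confirm that they stay still and their mitochondria remain stable over ten minutes. Second, register the slices before measuring shape. If that pilot is satisfactory, I am fairly confident in the study.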